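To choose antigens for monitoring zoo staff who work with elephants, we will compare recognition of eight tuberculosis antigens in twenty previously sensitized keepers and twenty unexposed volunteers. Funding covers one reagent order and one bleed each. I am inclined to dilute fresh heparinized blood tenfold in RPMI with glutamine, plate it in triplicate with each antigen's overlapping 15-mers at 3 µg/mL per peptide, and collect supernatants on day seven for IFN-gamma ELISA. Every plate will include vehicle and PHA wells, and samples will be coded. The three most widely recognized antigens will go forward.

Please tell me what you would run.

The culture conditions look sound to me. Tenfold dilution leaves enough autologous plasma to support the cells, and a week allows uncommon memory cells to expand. Will the antigen last as long as the cells need it, though? Plasma contains peptidases, and a day-seven signal depends on continued stimulation. PHA would work even if every peptide had vanished. That raises a doubt without settling it. It took experimental testing to find that 15-mer pools can give almost nothing after a week in whole blood from people who respond to the intact protein. Degradation is the suspected cause, but the evidence is thin and laboratories report mixed results, so you should check it in your own hands.

I would spend the order on low-endotoxin recombinant proteins and run your seven-day culture at 5 µg/mL. Include a known antigen as both protein and peptides, read overnight and on day seven from the same bleed. Peptide responses that appear only overnight would point to a format problem. Because proteins can carry bacterial stimulants, set positivity thresholds from the unexposed volunteers, then advance the three proteins most widely recognized by keepers.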